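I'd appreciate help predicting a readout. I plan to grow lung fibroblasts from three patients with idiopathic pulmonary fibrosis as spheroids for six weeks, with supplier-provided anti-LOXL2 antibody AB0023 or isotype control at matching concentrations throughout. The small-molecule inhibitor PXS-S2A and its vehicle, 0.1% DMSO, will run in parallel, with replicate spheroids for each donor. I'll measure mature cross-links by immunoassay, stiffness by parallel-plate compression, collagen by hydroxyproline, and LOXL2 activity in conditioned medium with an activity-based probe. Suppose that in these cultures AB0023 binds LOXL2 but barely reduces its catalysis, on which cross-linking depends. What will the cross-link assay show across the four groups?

The prediction depends partly on whether the assay suits spheroids. Mature cross-link immunoassays generally detect pyridinolines and were developed for urine or serum, where breakdown of bone and cartilage supplies small, soluble analytes. They assume that the cross-links have had time to form and are accessible to antibody. Yours will be buried in insoluble matrix, so the spheroids need hydrolysis and neutralisation, as for any tissue. Young cultures can contain mostly immature cross-links, but six weeks with the usual ascorbate should allow measurable maturation, particularly as fibrotic fibroblasts favour the hydroxylysine route leading to pyridinolines. A signal too low to show inhibition is therefore unlikely.

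One might also wonder whether an ineffective antibody had simply spoiled in storage or culture. That would require losing most of its binding capacity, which is unlikely with ordinary handling and replenishment at feeding, and you have specified that it binds LOXL2 in these cultures. Binding without blocking catalysis is enough to explain a null result.

Finally, other lysyl oxidases could sustain cross-linking when PXS-S2A inhibits LOXL2. They would have to replace nearly all of its contribution to erase the effect, which conflicts with the dependence you describe. They can, however, leave a residual signal, and because PXS-S2A also inhibits LOXL3 and becomes less selective at high doses, the size of the decrease will depend on concentration.

I would expect three similar groups and one low one. AB0023, isotype and DMSO spheroids should have comparable mature cross-link levels, while PXS-S2A at an effective dose should give clearly fewer, though not zero. Express cross-links per unit collagen using hydroxyproline, and compare each treatment with its own control within each donor. The probe should agree, showing activity largely preserved with AB0023 and suppressed with PXS-S2A, and stiffness will probably fall only with PXS-S2A, with little change in total collagen.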